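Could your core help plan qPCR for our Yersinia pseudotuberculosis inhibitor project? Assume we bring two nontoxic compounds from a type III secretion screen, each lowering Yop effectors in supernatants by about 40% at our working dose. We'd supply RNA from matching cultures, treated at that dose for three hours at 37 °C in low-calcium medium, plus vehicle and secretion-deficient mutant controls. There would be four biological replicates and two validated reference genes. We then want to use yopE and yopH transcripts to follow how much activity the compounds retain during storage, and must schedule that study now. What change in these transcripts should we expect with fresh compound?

Why might these transcripts fall? In Yersinia, secretion feeds back on expression. Low calcium opens the channel, the negative regulators LcrQ and YopD are exported, and yop expression rises. A secretion-deficient mutant retains them and should have much less yopE and yopH RNA. The natural prediction is that your compounds will land between mutant and vehicle.

Could the transcripts stay flat instead? Your treated cultures still secrete at about 60% of normal. That may be ample to keep the regulators below the level needed for repression. Three hours of strong induction also gives the bacteria time to clear them. The mutant shows what a complete block does, but it cannot tell me that the response is proportional.

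What would make a clear drop more likely? A compound might act on the activator LcrF, or shut secretion off completely in some of the cells. Both are possible, but a supernatant screen establishes neither. General sickness could also alter RNA, though the lack of toxicity makes that unlikely. Two validated reference genes leave me little worry about normalization.

Would even a proportional drop be useful? A 40% decrease is only about 0.7 cycles. If storage halved the inhibition, that would shrink to about 0.3 cycles. Four biological replicates would struggle to separate those values.

I therefore expect little or no detectable change in yopE or yopH with fresh compound, alongside a clear decrease in the mutant. I am moderately confident about the biology, and more confident that qPCR would make a poor potency assay. I would schedule the storage study around secreted Yop protein, the effect you have already seen. At each time point, compare a short dilution series of stored compound with freshly prepared compound.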